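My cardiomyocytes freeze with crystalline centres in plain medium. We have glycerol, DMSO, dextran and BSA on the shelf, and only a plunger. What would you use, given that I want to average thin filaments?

I would use glycerol, starting at 5% v/v in medium, and freeze a 10% set in the same session. Crystalline centres need protection inside the cell, and glycerol both draws out water and gradually enters. Keep the lowest concentration that reliably vitrifies, since any excess reduces the contrast needed to align thin filaments. Shrinkage can tighten the filament lattice, but that matters much less for a thin filament average than for spacing measurements.

1. Seed sparsely on 200 mesh gold grids, because clumps cool poorly.
2. If you want relaxed sarcomeres, pretreat with 10 to 25 µM blebbistatin for 15 to 30 minutes, away from blue light. Omit it if native crossbridge binding matters.
3. Add the glycerol medium for 2 to 5 minutes. Check spare cells first for hypercontraction, blebbing and changes in sarcomere length.
4. Blot from the back, starting at 8 to 12 seconds, and plunge into ethane just above its freezing point. Leftover medium can undo the benefit of the glycerol.
5. Mill the thinnest cells to about 120 to 150 nm, choosing myofibrils away from the nucleus. Collect filaments at varied angles, favouring those roughly along the tilt axis.
6. Screen a few lamellae per condition at several tilts for Bragg reflections before committing to a full collection. Clean ice cannot tell you whether you used too much, so if 5% vitrifies, try 2.5% and compare contrast at matched thickness and defocus.

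If glycerol shrinks the cells badly, try 5 to 10% DMSO for a minute or two, titrating down in the same way. It enters faster, although it also depresses contraction. For flat neonatal or iPSC-derived cells that only just fail, 10% w/v dextran of about 40 kDa is gentler and preserves intracellular contrast, but it stays outside and is unlikely to rescue a thick centre. BSA has the same limitation, so I would skip it.

Adult rods, often 15 to 25 µm thick, may stay crystalline in the middle even with 10% glycerol. In that case, mill their thin ends or superficial myofibrils, and arrange high pressure freezing elsewhere if you need the core.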